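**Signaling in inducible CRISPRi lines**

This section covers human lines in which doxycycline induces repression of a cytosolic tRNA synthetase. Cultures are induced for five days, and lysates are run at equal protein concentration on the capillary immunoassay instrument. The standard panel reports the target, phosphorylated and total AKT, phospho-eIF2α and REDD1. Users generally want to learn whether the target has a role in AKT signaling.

Measure protein synthesis directly in every induced line before interpreting AKT. Prolonged depletion can cost around 70% of synthesis while both stress markers look normal. That figure rests on limited evidence and cannot predict your line.

1. **Label on day five.** Supply [³⁵S]methionine/cysteine for two hours in complete, serum-containing medium and count acid-precipitable label. The capillary panel measures only abundance.
2. **Include non-targeting guides and a blank.** Adding 100 µM cycloheximide 30 minutes before labeling reveals background counts.
3. **Calculate (target − blank)/(non-targeting − blank).** Use counts per cell, because growth may differ.
4. **Assay comparison synthetases too.** Equal repression does not ensure equal translation.
5. **Bracket any deficit with cycloheximide for five days.** Renew drug and medium daily, since short treatments miss adaptation. Repeat with lactimidomycin to guard against drug-specific effects.
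6. **Report phospho/total AKT and total AKT.** Chronic inhibition can shift either.
7. **Limit the conclusion.** A matching drug response means reduced translation could be responsible. A mismatch makes that unlikely but cannot separate a non-translational function from selective loss of a regulator.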